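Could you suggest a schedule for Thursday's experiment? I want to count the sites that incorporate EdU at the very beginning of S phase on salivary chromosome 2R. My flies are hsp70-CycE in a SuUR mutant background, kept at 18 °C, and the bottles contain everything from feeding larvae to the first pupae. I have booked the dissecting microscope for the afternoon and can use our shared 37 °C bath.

Find a bath you can turn down to 35 °C, because that change matters most. At 37 °C, nuclei straggle into replication, likely as each cell escapes a transcription block in its own time, and your counts would blend different stages.

Collect the oldest larvae that have yet to pupate, since the feeding ones are still endocycling. Heat them from 1:00 to 1:30, then leave them on the bench. Dissect and label one batch at 2:40 for the very first sites and another at 3:00, when essentially all nuclei should have started. Check that the patterns look early before counting.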